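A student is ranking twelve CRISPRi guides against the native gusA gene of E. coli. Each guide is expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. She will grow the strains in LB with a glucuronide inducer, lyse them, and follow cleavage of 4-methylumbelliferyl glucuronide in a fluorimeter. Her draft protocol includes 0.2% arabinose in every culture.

**What could make a poor guide look good?**

Arabinose at 0.2% itself suppresses GusA, probably through catabolite repression, whichever instrument reads the activity.

**Would an arabinose-matched control solve this?**

It would expose the suppression without recovering the range needed to rank guides.

**What should she do first?**

She should omit arabinose, because pBAD can leak enough dCas9 for roughly 100-fold knockdown. Leakage varies, so she should confirm that glucuronide strongly induces a no-guide strain and that promising guides reverse the rise. Only if all are weak should she try tiny arabinose doses that spare control activity.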